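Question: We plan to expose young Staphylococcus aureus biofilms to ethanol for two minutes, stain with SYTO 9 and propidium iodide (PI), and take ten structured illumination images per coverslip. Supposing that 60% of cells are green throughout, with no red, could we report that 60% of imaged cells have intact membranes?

Best answer: You would be trusting the absence of a signal, which is risky when injury can remove it. Impaired tumour T cells, for instance, can escape the probes used to count them, probably because their receptors are too sparse or weak.

With your dyes, cells that have apparently lost their nucleic acids can stay PI-negative while keeping a SYTO 9 rim. Labs differ on this, so widefield users should treat green as a ceiling on survival and check at higher resolution.

That error requires a ring to be blurred into a dot, though. Structured illumination separates rim from interior, and your cells would be green throughout. Go ahead and report 60% as membrane-intact.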